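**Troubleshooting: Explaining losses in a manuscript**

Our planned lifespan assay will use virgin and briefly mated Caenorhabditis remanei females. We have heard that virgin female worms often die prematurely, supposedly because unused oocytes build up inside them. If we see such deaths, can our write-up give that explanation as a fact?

Your species differs from the one in which this pattern is known, and even there the cause is unknown. Retained oocytes are only a possibility.

Among C. elegans fog-2(q71) females on OP50 at 20°C, vulval rupture claims over half of virgins, while internal hatching kills about half after brief mating. Results also vary among labs, so treat 40–45% dying of old age as a provisional budget. Check it by following about 30 of your females per group until death.

Report the losses you observe, and describe oocyte retention as one possible explanation.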